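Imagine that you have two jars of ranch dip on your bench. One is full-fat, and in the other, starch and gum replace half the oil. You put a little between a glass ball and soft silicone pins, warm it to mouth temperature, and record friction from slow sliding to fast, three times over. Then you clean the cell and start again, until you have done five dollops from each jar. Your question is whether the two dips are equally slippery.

Now, many of you will see a high first curve, call it running-in and delete it. But think about what happened to the dip during that curve. You sheared it while it was warm, so the second sweep measured an altered material. And the two dips need not alter equally. The full-fat one may lubricate well immediately, while the light one catches up as it breaks down. Delete the first sweep and you may delete nearly the whole difference. Average everything and you water it down.

Instead, take the five first sweeps from one jar and find their mean and standard deviation at every speed. Do that again for the second sweeps, and for the third, and then for the other jar. Draw three graphs against log speed, with both dips on each. You can now follow the comparison from nearly intact to well worked.

Could it just be the pins wearing? Check your next dollop on the same cleaned pins. If friction jumps back up, permanent wear cannot be the explanation. If only new pins show the drop, suspect surface conditioning.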